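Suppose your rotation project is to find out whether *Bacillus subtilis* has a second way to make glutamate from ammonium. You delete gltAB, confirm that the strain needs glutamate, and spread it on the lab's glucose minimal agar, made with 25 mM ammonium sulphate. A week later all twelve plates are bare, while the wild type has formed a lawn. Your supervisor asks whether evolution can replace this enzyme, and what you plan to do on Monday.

A mutant only becomes a colony if its new pathway runs fast enough on the agar you poured. Your agar suits the native pathway, which is very good at capturing ammonium. A stand-in, such as aspartase working in reverse, needs far more.

Now, you may be tempted to say that rescue takes two mutations, multiply their frequencies, and order hundreds of plates. But a single mutation may suffice when substrate is plentiful. The parent might also divide a little and generate mutants on the plate, although that explanation is only an inference.

So on Monday, raise the ammonium. Do that before plating more cells or starting serial transfers. Make glucose agar with 134 mM ammonium sulphate, which is 268 mM ammonium, plus 74 mM urea. Beside it, run the old recipe and each change alone. Expect the ammonium to matter most and the urea to help further. Include an osmotically matched plate to check whether salt alone has an effect.

Spread roughly 10⁷ washed cells on each, and give them eight days or more at 37°C. Pick around day three, when mutants lacking the aspartase repressor AnsR tend to appear, and pick again later. Latecomers can carry amplifications, so inspect read depth when you sequence. Keep everything on LB with glucose, because some isolates may have lost fumarase and will struggle on plain LB.

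Then rebuild the mutations, separately and combined, and plot growth rate from 0 to 300 mM ammonium beside the wild type. Be careful here: the finished strain may grow on agar that would never have selected it. Finally, delete aspartase from the parent and select again. If the colonies vanish, they needed that route under those conditions.

And if nothing ever grows? More substrate cannot fix toxicity, another limiting step, or the absence of a suitable enzyme. Report the concentrations you tried, and claim no more.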